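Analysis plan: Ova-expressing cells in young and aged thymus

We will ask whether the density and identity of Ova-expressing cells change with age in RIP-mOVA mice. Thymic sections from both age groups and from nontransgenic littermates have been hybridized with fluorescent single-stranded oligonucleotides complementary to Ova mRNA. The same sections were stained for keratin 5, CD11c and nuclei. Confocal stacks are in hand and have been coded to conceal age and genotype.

The probes are single-stranded and complementary to the message, so they report sense RNA. Strand ambiguity arises when an assay captures both orientations, as qPCR on random-primed cDNA does. That may be why such qPCR finds Ova in several RIP-mOVA antigen-presenting subsets, including dendritic cells, but only in mature medullary epithelial cells in RIP-OVAhi. Restriction has to be established by line and strand, since promoter identity and tolerance phenotypes cannot establish it. Our images already measure the relevant strand in the relevant line, and standard scoring will apply.

1. A colleague will set the positivity threshold from nontransgenic sections.
2. A blinded scorer will outline the medulla, segment cells and count those above threshold.
3. Positive cells will be classified by keratin 5 and CD11c, with overlapping cells resolved through the stack.
4. Counts will be divided by medullary area and compared between ages, with the mouse as the experimental unit.

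No antisense correction will be applied. Conclusions will concern the location of message, because these images do not measure antigen presentation.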